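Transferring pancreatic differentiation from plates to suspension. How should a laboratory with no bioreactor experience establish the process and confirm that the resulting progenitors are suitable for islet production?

Start with six-well plates on an orbital shaker, then move to small spinners once the process is reproducible. Keep your current line and media, with a planar control in every run.

1. Establish undifferentiated aggregates first. Seed 0.5 to 1 million single cells per mL with 10 µM Y-27632, using about 5 mL per low-attachment well at 90 to 110 rpm. The best speed depends on the shaker's orbit.
2. Aim for uniform 150 to 250 µm aggregates, over 90% OCT4-positive, after two or three days. Increase speed if they fuse, and reduce it if they fragment.
3. Differentiate with daily feeds, letting aggregates settle only briefly. Wash out pluripotency medium thoroughly, since carryover impairs induction.
4. Look for over 85% SOX17/FOXA2-positive endoderm, adjusting aggregate size and CHIR first if it falls short.
5. At stage 4, aim for over 80% PDX1, at least 40 to 50% PDX1/NKX6.1 and no necrotic cores. Record yield per input cell and chromogranin A, though scarce early endocrine cells don't establish quality. Costain CDX2 and compare with the planar control, since this intestinal marker within PDX1/NKX6.1 cells can warn of poor endocrine yield, particularly without a BMP inhibitor.
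6. Confirm suitability by finishing three independent batches, comparing C-peptide/NKX6.1 percentage and glucose-stimulated secretion with the controls. Progenitor markers alone, even with low CDX2, don't guarantee endocrine competence.

When moving to spinners, retune the agitation, because rpm doesn't transfer between vessels. If early stages keep failing, make progenitors on plates and aggregate them in microwells at stage 4, which is often sufficient at laboratory scale.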